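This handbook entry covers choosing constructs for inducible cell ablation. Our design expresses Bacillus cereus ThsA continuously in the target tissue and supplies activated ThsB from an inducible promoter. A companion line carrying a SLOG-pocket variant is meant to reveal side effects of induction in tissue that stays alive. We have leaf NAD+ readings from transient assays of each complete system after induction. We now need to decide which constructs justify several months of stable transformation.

A leaf NAD+ reading reflects both what ThsA does unprompted and what the signal adds. Pocket mutations can raise the first contribution, because the SLOG domain appears to inhibit the enzyme as well as detect its ligand. The companion construct could therefore kill the very tissue it should spare, and induced samples alone cannot show why.

1. Express each variant with no ThsB construct in Nicotiana benthamiana eds1 leaves. Include wild-type ThsA, inactive N112A, empty vector and a constitutive NADase. This step matters most, because it shows what each enzyme would do before induction.
2. Add parallel patches with active ThsB or its catalytic-glutamate mutant. These separate a response to the signal from the effects of coexpression.
3. Begin at OD600 0.4 per strain, making the total 0.8 with empty vector. Dilute the producer until it neither lowers NAD+ nor kills alone, even below 0.01, so that damage can be assigned to ThsA.
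4. Read NAD+ near 40 hours, track ion leakage from day three, and inspect for death on days five to six. Green tissue may still be partly depleted.
5. Compare constructs at similar protein abundance. Reject any companion variant that depletes more than wild type without a producer, since it is autoactive. Accept one only if its basal activity is no higher and active ThsB adds nothing. Reduce expression when readings approach the assay floor, which would conceal a response.
6. Introduce N112A into any rejected variant. Loss of depletion and death confirms that catalysis caused the damage.
7. Advance wild-type ThsA with active ThsB for ablation. Use wild type with dead ThsB, and N112A with active ThsB, as companions, because another pocket substitution may also be autoactive.

Repeat the baseline comparison in the species to be transformed. Present knowledge rests on one ThsA overexpressed in one plant species and does not predict the size of the effect in stable lines.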